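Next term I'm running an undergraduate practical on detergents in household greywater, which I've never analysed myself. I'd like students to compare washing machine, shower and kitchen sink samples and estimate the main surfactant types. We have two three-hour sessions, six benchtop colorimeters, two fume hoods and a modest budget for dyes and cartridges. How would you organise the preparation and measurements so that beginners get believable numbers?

I'd measure anionics quantitatively, treat cationics and nonionics as estimates, and separate the classes before adding any dye. Anionics usually dominate greywater and pair with cationics, hiding them from the test. Cationics in turn inflate the cobalt thiocyanate test for nonionics.

Rehearse everything a few weeks ahead to find suitable dilutions. Collect samples the day before, refrigerate them, and record the products used. Include a fabric softener rinse so that somebody finds cationics. Avoid detergent-washed glassware, and rinse everything with methanol and water.

In session one, give six groups one source each, so every source is duplicated. Load 10 to 50 mL of settled sample onto conditioned 500 mg C18 cartridges, wash with water and elute with about 10 mL methanol. Reserve a portion for anionics. Pass the rest through strong anion exchanger in chloride form, which retains anionics, then pass half of that through cation exchanger to leave the nonionics. Evaporate the fractions yourself between sessions, keeping each in its own labelled vial.

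In session two, redissolve and measure anionics with methylene blue near 650 nm against 0 to 2 mg/L SDS, trying tenfold and hundredfold dilutions of the original concentration. Use disulfine blue near 630 nm against CTAB for cationics, and cobalt thiocyanate near 620 nm against an alcohol ethoxylate for nonionics. These use chlorinated solvents, so extract in capped tubes in the hoods and read in stoppered glass cells. Hood space will be your bottleneck, so stagger the groups and prepare shared calibrations beforehand.

Have each group carry a blank or a mixed spike through the whole procedure. Cationics stick to C18 and glass, so expect lower recovery, and try acidified methanol if it is poor in rehearsal. Report results as equivalents of each standard, noting that soap is largely missed and that a cationic nondetect does not establish absence.

If the rehearsal overruns, have students measure anionics directly on diluted samples and supply the other fractions ready made. Nonionic cuvette kits save more time if you can afford them.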